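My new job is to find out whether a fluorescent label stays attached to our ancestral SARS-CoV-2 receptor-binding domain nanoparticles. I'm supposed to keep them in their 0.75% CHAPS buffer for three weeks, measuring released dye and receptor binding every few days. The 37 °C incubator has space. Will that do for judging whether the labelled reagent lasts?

I'd risk blaming the label for damage done by warmth. A scaffolded trimer of this domain melts around 37 °C in our buffer, so the 49 °C in print gives me no margin. Its particles last four weeks at 22–27 °C or in the cold room.

I can't assume CHAPS explains the difference, especially with labs getting mixed detergent results. I'll melt our labelled batch with and without it, together, and see where unfolding starts in the real formulation. The tubes go at 23 °C if that is below the onset, and otherwise into the fridge.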